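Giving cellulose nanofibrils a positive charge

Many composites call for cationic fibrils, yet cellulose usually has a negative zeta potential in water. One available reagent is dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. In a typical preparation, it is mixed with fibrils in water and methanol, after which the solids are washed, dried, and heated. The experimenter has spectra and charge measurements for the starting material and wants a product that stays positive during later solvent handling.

Reaction pH largely determines the outcome. Ordinary silanization keeps silanols stable at pH 4 and fixes them by curing. When washing comes first, almost none of this silane may remain, even from a generous excess. A day near pH 8 gives wash-resistant charge, probably because condensation takes place in the suspension.

To treat one gram of dry cellulose, disperse 33 g of 3 wt% suspension in 133 mL methanol for 30 minutes. Prepare a second mixture from 333 mL water and 83 mL of 42 wt% silane in methanol, set it to pH 8 with dilute sodium hydroxide, and stir it for two hours at room temperature. Pour the two together, correct any pH drift, and continue stirring unheated for 24 hours. Recover the fibrils by centrifugation, wash them thoroughly with water, and freeze-dry them. Finish with one to three hours at 110–150 °C, favoring mild conditions initially because the best cure is unsettled.

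The dose in mmol/g is 1000 × solution mass × silane mass fraction / (496 × dry cellulose mass), with masses in grams. Here it is about 60. Any reduction should be checked against the full dose at pH 8.

Judge retention on ethanol-washed material beside an untreated control. Look for a positive zeta potential, infrared bands near 2850 and 1467 cm⁻¹, and alkyl signals at 12–33 ppm in solid-state carbon-13 NMR. Grafted silane and deposited polysiloxane both satisfy these tests.

The drawback is aggregation. Particles of about 10 µm accompany the fibrils, which redisperse poorly once dried, so inspect the redispersed product by electron microscopy. Evaluate any composite against versions containing no filler and untreated filler.

The evidence covers only this reagent and one kind of fibril. Test oxidized fibrils, other silanes, and prolonged alkali exposure separately. Acidic treatment may remain suitable where drying and curing precede all washing.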